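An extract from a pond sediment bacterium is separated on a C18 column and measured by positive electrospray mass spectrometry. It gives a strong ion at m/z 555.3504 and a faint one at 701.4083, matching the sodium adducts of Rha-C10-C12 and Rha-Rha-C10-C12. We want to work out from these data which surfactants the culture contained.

First overlay the two ions' chromatograms and ask whether each has its own peak. The reason follows from the order of events.

The column acts before ionization. A second rhamnose makes a molecule more polar, so a genuine di-rhamnolipid normally elutes before its mono-rhamnolipid partner.

The source acts afterward, so anything formed there inherits the elution profile of its starting material. On a gradient that resolves genuine pairs, an identical apex and shape therefore imply one compound.

Two routes could give that pattern. A di-rhamnolipid can lose 146.0579 Da, or a mono-rhamnolipid can apparently gain it, probably from rhamnose released by neighboring molecules:

555.3504 + 146.0579 = 701.4083.

Both routes give the same masses, and either heavier ion can lose sugar in MS/MS. It follows that the heavier ion need not be the parent. If it is faint and only coelutes, provisionally assign Rha-C10-C12 with a probable source artifact.

The addition mechanism is inferred from limited evidence, and intensity cannot prove direction. Check retention against both standards, and see whether similarly concentrated pure mono-rhamnolipid yields the heavier ion.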